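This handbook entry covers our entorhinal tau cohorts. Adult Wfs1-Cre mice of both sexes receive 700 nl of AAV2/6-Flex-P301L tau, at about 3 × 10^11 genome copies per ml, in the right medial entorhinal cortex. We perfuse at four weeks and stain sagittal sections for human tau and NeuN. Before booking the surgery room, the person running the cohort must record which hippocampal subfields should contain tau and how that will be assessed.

1. Record the depth and prediction together. At AP −4.85 and ML +3.45 mm from bregma, DV −3.3 mm should label CA1 stratum lacunosum, CA1 pyramidal cells and the subiculum, largely sparing the dentate. DV −3.7 mm should label the dentate, with weaker CA1 signal. Predicting CA1 from genotype alone fails because the driver's selectivity holds only dorsally. Choose −3.3 for early Alzheimer-like spread.

2. Pilot both depths with a Cre-dependent reporter. Co-stain for Wfs1 and reelin, and follow axons to CA1 stratum lacunosum or the dentate molecular layer. This is necessary because the sparse evidence gives a direction of change without a ratio or exact border. Repeat whenever age, volume or serotype changes.

3. Map every injection's center and ventral extent, and classify it with the hippocampal result hidden. Blinding stops the outcome from influencing the call. Never pool dorsal and ventral animals, because averaging obscures their different destinations.

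4. Image CA1 and the dentate in serial sections from about 0.9 to 3.2 mm lateral. Imaging CA1 alone would make redirected spread look like poor spread.

5. Count somata whose human tau signal is at least double that of negative neurons in the same image, and divide by subfield area so that regions of different size are comparable. Report CA1 density minus dentate density per mouse. Dorsal placements should be positive, and ventral ones may be negative.

6. Confirm transfer, because CA1 neurons express Wfs1 and can make tau from stray virus. Check that tau is mostly entorhinal in mice taken at one week, and run in situ hybridization for transgene RNA. After dorsal injections, expect RNA in only a small minority of tau-positive CA1 cells. The dentate lacks Wfs1, so tau in its somata supports transfer and does not imply failed Cre specificity.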